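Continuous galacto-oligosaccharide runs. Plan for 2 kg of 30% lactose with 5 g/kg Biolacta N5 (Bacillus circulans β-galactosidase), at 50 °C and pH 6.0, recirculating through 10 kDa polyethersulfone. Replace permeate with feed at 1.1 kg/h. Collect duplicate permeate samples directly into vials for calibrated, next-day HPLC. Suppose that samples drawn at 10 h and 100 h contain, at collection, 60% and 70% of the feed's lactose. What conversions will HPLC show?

Conversion is one minus the ratio of permeate lactose to feed lactose. Because the samples are not heat-treated, next-day values depend on whether active enzyme reaches the vials and keeps working.

The B. circulans β-galactosidase forms are roughly 90–200 kDa, about ten to twenty times the membrane cutoff, so an intact membrane should retain them almost completely. For scale, the reactor residence time is 2/1.1, or about 1.8 h. Even if 0.1% of the enzyme concentration passed through, 24 h at room temperature, at roughly a fifth of the rate at 50 °C, would add only about 0.3% to the enzyme exposure already received. That would shift conversion by less than ordinary HPLC error, so the vials will preserve the composition at collection.

The 30% feed therefore gives about 18% lactose in the first sample and 21% in the second. HPLC will show about 40% conversion at 10 h and 30% at 100 h, correctly reporting a decline of ten percentage points.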